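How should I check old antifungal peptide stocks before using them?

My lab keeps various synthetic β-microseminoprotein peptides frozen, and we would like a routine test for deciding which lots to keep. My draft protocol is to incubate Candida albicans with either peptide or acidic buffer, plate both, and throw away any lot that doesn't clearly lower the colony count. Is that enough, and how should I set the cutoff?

Add two conditions before you throw anything away: peptide premixed with equimolar EDTA, and EDTA by itself. Your draft can fail usable lots, because these peptides can go quiet during storage and kill again once a chelator is present. The likely culprit is bound trace calcium, which a calcium-free buffer won't remove. Having another lot work on the same day doesn't rule this out.

Put roughly 10,000 cells per tube in low-salt buffer at pH 4. Keeping volume and pH equal, prepare replicates of buffer alone (A), 25 µM EDTA (B), 25 µM peptide (C), and peptide premixed with EDTA at 25 µM each (D). All lots can share A and B. For each sequence, also run known active peptide with EDTA to show that the dose and timing work. Plate after four hours at 37°C, and validate any shorter incubation before adopting it.

From the colony counts, percent killing as stored is 100 × (1 − C/A), and recoverable killing is 100 × (1 − D/B). Base your cutoff on fresh peptide of the same sequence, since potency varies between fragments.

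Keep a lot if either figure passes, and mark the vial if it needs EDTA. If both fail, try 50 µM EDTA with its own EDTA-only tube. Discard only after repeated failure in runs where the positive control kills and the chelator alone is harmless. For experiments that must be free of chelator, go by C.

To confirm the reason for a rescue, supplement one D tube with 0.5 mM calcium chloride and another with 0.5 mM magnesium chloride. Killing should disappear only with calcium, though variants with replaced acidic residues may escape this at pH 4.

Calcium inhibition is well established, but its role in storage loss is inferred. Recovery may be partial, and EDTA won't mend degraded material, so keep that fresh comparator in the test.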